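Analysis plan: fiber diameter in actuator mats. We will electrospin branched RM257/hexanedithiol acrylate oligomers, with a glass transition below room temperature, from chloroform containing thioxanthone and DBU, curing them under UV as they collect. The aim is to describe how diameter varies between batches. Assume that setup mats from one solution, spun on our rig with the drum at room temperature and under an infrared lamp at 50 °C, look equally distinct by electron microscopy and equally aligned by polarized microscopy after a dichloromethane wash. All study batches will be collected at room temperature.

Diameter data arise from soft fibers that land on the drum, cure into a network and then pass through a solvent wash. The measurements describe individual fibers as long as those fibers stay distinct throughout.

With these oligomers and this initiator system, an unheated drum ordinarily gives poorer definition and mesogen alignment than one warmed by infrared to about 50 °C. That matters when room temperature is chosen simply on the expectation that it will limit fusion. Under this plan's assumption, however, the same solution on the same rig gives equally good washed mats either way, judged on both shape and alignment. Unheated collection is therefore appropriate.

We will wash and dry every study mat in the same way and take electron micrographs at positions chosen in advance. For each batch, we will report the median diameter and interquartile range. The batch will be the unit of replication, since fibers within a mat share one spinning run. All batches will be collected at room temperature as planned, and variation will be reported as the spread of their medians.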